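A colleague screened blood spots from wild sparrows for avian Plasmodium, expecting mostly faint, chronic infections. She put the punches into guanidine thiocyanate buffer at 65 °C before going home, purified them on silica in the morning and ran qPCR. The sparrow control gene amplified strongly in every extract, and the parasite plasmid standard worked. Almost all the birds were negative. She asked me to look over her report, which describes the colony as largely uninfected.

I would hold the report because of the night in hot buffer. With scarce P. falciparum, that treatment can make parasite DNA undetectable while host DNA recovery improves. Her sparrow gene therefore cannot vouch for the negatives, and neither can a plasmid that never went through extraction. The evidence comes from one laboratory and is not established for bird parasites, so she should check it directly.

She should dilute known infected blood into uninfected blood and dry at least six matching low-density spots. Half should be shaken at 65 °C for one hour and half overnight, with each set purified as soon as lysis ends. She should then run the parasite assay in duplicate. With efficient amplification, overnight recovery relative to the short lysis is about 2^(one-hour Ct − overnight Ct). Only the parasite Ct should decide the matter.

Unless overnight lysis proves harmless, she should extract spare punches for one hour, with a weak positive spot and a blank in each batch. If that positive fails, the negatives remain unresolved.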